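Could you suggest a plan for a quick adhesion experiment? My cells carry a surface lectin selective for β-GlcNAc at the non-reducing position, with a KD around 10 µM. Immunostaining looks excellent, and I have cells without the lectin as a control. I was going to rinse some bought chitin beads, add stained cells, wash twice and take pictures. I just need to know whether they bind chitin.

Start by partially digesting the beads with mixed endo- and exochitinases, saving some untreated for comparison. Your cells need several reachable chain ends at once, and rinsed beads may offer too few, however good the display. Cutting the chains adds ends.

Run a digestion time course, wash away the competing sugars, and test both cell types on both preparations. Use the shortest treatment that clearly distinguishes the cells while preserving the beads. The difference can be almost all or nothing, although the evidence is narrow, so let your untreated comparison confirm it.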